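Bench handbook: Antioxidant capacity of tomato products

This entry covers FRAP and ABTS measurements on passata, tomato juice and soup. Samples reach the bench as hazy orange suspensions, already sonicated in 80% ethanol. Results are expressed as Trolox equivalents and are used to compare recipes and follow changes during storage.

1. Resuspend the extract before every transfer, because its fine pulp can still hold antioxidants.
2. **Complete the colour reaction with the pulp present.** Filtering or centrifuging beforehand can discard reactive material. Losses may reach a tenth to a third and vary too much for a fixed correction.
3. Filter through 0.22 μm Nylon 66 and read at once, so that particles cannot scatter the beam. Stagger tubes to keep reaction times equal.
4. Give standards and reagent blanks the same treatment. Also compare filtered and unfiltered reacted standards, since ABTS dye caught on the membrane looks like antioxidant activity.
5. Read a filtered sample blank without colour reagent to reveal tomato pigment, and check that two dilutions agree to confirm a proportional response.
6. Try both orders on each product, including fresh and oldest samples, because support for this procedure comes from only one kind of juice. Calculate the percentage shortfall as 100 × (1 − result clarified before / result clarified after). If it is negligible, you may clarify first.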